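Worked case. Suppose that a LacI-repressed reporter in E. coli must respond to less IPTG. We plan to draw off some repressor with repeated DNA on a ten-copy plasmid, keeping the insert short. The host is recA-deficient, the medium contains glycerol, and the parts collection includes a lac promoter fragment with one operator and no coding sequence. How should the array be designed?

Repeating the available fragment would put every binding site inside DNA that a second protein also uses. Where proteins share a stretch of DNA, one may reduce the other's occupancy, and a tally of sites then overstates how much is captured. Here the second user is RNA polymerase, which needs no coding sequence to initiate. A promoter array might therefore shift the IPTG curve only slightly, and a workable strategy could be abandoned.

For TetR in E. coli, bare operators separated by spacers make a stronger decoy than the same number within promoters. Interference from initiation is only a proposed explanation, so for LacI the ranking is a suspicion to test.

Build both architectures with 10, 20, 40 and 80 operators. In the bare version, use varied 10–30 bp spacers, omit sigma factor binding elements and add a downstream terminator. Titrate IPTG at matched sites per cell, including lower doses than usual and an empty-backbone control. If the ranking carries over, the bare arrays should give lower midpoints, more leak and less fold induction. Choose the shortest array that reaches the required sensitivity with tolerable leak.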